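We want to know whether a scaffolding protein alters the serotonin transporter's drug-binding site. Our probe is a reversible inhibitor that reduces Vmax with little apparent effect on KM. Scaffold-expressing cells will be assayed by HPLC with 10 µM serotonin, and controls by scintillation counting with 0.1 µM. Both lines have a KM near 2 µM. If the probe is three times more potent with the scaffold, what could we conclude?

Your groups differ in how hard the target is working, as well as in the factor under test. A protein in constant turnover dwells in different conformations from a resting one, which can change drug potency without any alteration to the protein itself.

At 10 µM serotonin, transporters accumulate facing inward because resetting is their slowest step. A probe favouring that orientation could give your whole threefold difference, and the scaffold would wrongly get the credit.

You could conclude nothing about the scaffold yet. Reduced Vmax with little KM change doesn't establish substrate-independent potency, since imprecise fits can hide an uncompetitive component. Obtain full inhibition curves in both lines at 0.1, 2 and 10 µM serotonin, using one readout, one preincubation and linear uptake. Compare IC50 within each line to test substrate dependence, and between lines only at equal serotonin.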